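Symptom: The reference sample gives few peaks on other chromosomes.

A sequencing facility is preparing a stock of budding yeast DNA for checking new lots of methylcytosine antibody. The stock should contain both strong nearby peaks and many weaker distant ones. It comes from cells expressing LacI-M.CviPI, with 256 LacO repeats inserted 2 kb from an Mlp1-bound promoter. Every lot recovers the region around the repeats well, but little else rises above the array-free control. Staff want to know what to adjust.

Likely cause: The distant marks may never have been made. Mlp1 binding indicates a nuclear pore attachment site, and repeats within about 3 kb of one typically register only a fraction of the remote contacts seen from 6–9 kb, sometimes under a tenth. Restricted movement is the probable reason. Nearby DNA is still marked normally, which makes the strain appear healthy.

Remedy: Address the strain before rejecting antibody lots or buying more reads, since neither can recover absent methylation. Consult an Mlp1 map for your growth medium and reinsert the repeats where the closest peak, upstream or downstream, is 7–9 kb away. Grow the old strain, the new strain and the control together, with about two hours of weak induction. Process all three with one antibody lot, then compare calls beyond 30 kb or on other chromosomes.

Verification: A large distant gain with similar local recovery points to insertion position. Make the stock from the new strain and put its spacing on the label. The best distance has not been firmly established, so test a small batch first. If both strains remain poor, examine induction and the pull-down.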